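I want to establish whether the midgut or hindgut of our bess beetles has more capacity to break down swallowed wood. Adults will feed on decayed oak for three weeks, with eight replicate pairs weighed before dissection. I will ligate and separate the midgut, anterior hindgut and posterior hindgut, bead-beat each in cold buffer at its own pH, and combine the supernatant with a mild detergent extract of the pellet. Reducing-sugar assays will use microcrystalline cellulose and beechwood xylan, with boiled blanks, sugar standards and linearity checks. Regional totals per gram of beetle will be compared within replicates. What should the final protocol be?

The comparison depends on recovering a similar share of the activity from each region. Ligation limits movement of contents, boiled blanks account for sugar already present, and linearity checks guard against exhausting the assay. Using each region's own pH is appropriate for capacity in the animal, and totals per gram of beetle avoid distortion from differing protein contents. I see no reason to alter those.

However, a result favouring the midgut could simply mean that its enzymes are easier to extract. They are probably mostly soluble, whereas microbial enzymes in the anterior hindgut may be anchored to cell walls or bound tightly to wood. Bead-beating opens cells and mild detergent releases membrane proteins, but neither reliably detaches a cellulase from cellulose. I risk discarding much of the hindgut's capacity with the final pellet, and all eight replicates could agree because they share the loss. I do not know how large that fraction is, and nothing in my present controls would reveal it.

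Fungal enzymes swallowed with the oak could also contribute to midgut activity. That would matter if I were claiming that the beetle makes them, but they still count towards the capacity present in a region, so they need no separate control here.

An enzyme's location matters even when its origin does not. Which of these enzymes can actually reach a piece of swallowed oak? Those in the gut contents can, but those held in midgut tissue are screened from solid food by the peritrophic membrane. Crushing the intact segment removes that barrier. The midgut could therefore win on activity that never acts on wood, and more complete recovery would do nothing to expose the mistake. How much activity sits in the wall of these beetles remains an open question.

The final protocol will separate contents from tissue before any disruption. I will cut open each region and the midgut's membrane in cold buffer at the appropriate pH, collecting all liquid and particles by gentle rinsing. Each fraction will be extracted and assayed on both substrates, with resuspended pellets included to cover bound enzyme. Within replicates, I will rank midgut and combined hindgut by the activity of their contents per gram of beetle, presenting wall values separately.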